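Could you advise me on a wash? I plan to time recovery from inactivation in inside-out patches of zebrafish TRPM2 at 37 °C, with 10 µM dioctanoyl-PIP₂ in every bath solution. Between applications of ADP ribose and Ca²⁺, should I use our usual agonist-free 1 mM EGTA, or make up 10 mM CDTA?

Most people would worry about excised patches losing PIP₂, but you supply it throughout.

What caught my eye is that you rely on a wash to take something away. A remnant can keep acting when its target binds it tightly enough. EGTA leaves about 1 nM free Ca²⁺, which probably keeps inactivated human TRPM2 trapped and makes its inactivation look permanent. Those channels need CDTA to recover even partly.

Yours, however, are zebrafish channels, which recover fully at 1 nM and 37 °C, with a time constant near 5 s. Use your usual EGTA wash. Probe with 1–2 s agonist pulses at intervals from a few seconds to about half a minute, and fit the normalised peaks against cumulative wash time.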